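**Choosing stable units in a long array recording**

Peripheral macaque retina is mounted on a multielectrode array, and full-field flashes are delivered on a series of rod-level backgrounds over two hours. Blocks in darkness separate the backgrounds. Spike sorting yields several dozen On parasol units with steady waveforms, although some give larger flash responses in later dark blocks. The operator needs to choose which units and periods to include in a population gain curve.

**Likely cause:** The circuit suppresses weak responses in darkness, leaving gain dependent on flash strength and slightly below its peak. Earlier illumination appears to reduce this suppression even when bleaching is trivial. Selecting on dark responses can therefore discard healthy units or conceal deterioration. Recovery time is poorly known, so a few dark minutes may not help.

**Remedy:** Replace the intervening dark blocks with a dim reference.

1. Start with unexposed tissue. A full-field background exposes every unit at once.
2. Confirm sensitivity. Expect roughly 4–5 spikes for 0.001–0.002 isomerizations per rod (R*/rod).
3. Complete all dark measurements, at several flash strengths, before any background.
4. Go directly to about 0.05 R*/rod/s and measure gain with a weak flash. Repeat this exact block after every test background.
5. Deliver 10 ms flashes once per second, adjusting test flashes to give similar, unsaturated responses.
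6. Subtract each trial's preflash firing and divide by flash strength. Wait for gain to plateau, particularly after bright light. Maintained firing can keep changing for minutes after gain settles.
7. For each unit, exclude periods when reference gain shifts persistently beyond its trial-to-trial uncertainty.
8. Report gain relative to the reference. For dark normalization, use only the initial block and give its flash strength. Ratios slightly above one at the dimmest levels are normal.
9. Fit G = Gmax/(1 + I/I0), where I is the background, with Gmax free. Expect gain to halve at an I0 of roughly 0.1 R*/rod/s.

**Existing recordings:** Keep the initial dark block, and assess drift from any dim background that was repeated. If none was, report gain stability as unverified.

**Limits:** This advice rests on small samples of peripheral macaque cells, and the reference level has not been optimized. Confirm that your units respond proportionally and reproducibly on it.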